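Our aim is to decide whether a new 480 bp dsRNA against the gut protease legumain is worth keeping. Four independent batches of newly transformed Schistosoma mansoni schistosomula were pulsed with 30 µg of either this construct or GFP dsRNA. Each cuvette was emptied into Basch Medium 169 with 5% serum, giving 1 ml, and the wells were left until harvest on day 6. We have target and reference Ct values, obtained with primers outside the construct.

The standard analysis reads paired ΔCt differences as a measure of how well a construct works. Its weakness is that failed delivery looks like a failed construct. That matters when young schistosomula are washed straight after a pulse, because silencing depends mostly on dsRNA remaining around them, probably to be ingested. Gut knockdown then stays within about 0–15% and tegument knockdown near 50%, although soaking would take both past 75%.

Here the whole cuvette went into the well, so the worms spent six days in a nominal 30 µg/ml. That is a full soaking dose, and the standard analysis will go ahead.

For each sample, we will subtract the reference Ct from the legumain Ct. Within each batch, we will then subtract the GFP value from the treated value. The mean difference, d, gives knockdown as 1 − 2^(−d). We will calculate a 95% t interval on three degrees of freedom and convert its limits likewise.

We will keep the construct if knockdown is about 75% or better. Delivery results differ among laboratories, so we will also check that silencing is consistent across our batches.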